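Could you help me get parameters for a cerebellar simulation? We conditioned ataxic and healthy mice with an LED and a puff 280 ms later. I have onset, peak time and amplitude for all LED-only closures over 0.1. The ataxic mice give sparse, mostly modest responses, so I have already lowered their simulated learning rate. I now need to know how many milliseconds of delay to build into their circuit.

Estimate the delay at matched blink size, fitting `latency ~ genotype + amplitude + factor(session) + (1|mouse) + (1|mouse:session)` separately to onsets and peaks, with uncentered trial amplitudes. Tiny chance movements exceed 0.1 and loom larger among sparse responses, so raw averages could make you simulate weak learning twice, once as a spurious delay.

Before using the genotype coefficient, plot amplitude against latency to locate those scattered movements and confirm that both genotypes share a size range. Also simulate the unadjusted difference, because matching on size may remove some real slowing.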